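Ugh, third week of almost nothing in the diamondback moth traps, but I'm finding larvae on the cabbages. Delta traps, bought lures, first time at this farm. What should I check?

I'd suspect the lures first. Diamondback moth populations differ in their preferred blend, and lures can fade in warm storage. Hang a fresh batch and another supplier's lure alongside yours for a week, ideally three traps of each, at least 20 m apart. If only the other brand catches, switch. If both new lures work, yours were stale. Keep spares sealed in the freezer and replace them about monthly.

Next, check placement. These moths fly low, so traps belong just above the canopy, roughly 30 to 50 cm off the ground, within the crop and open along the prevailing wind.

You could also be between flights, especially if the larvae are all a similar size or arrived on transplants. Brush the plants at dusk. Plenty of moths flying up points to lures or placement, while few moths and lots of gauzy cocoons suggest catches should rise in a week or two. Cold, wet or windy evenings also suppress catches, and mating disruption nearby can shut them down, so ask the grower.

While you're there, confirm the larvae. Diamondbacks taper at both ends, wriggle violently when touched and drop on silk. Until the traps prove themselves, base spray decisions on weekly larval counts from 25 to 50 plants, including the hearts.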